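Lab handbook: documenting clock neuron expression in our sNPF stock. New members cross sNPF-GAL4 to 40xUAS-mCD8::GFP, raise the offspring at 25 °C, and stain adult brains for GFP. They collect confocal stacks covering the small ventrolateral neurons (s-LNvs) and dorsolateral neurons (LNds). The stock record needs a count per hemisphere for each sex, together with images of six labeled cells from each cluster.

1. Budget for about zero labeled cells in females and under 0.5 per cluster per hemisphere in males. Peptide maps show four s-LNvs and two LNds, but this driver rarely reveals them, however bright it is elsewhere.
2. Run a small batch of each sex first. Those expectations have limited support, establish no firm sex difference, and may not fit other insertions.
3. Collect around ZT20 and outline cells from Timeless and PDF staining before opening the GFP channel. Otherwise, green neighbors can pass for clock neurons.
4. Inspect the mushroom bodies. Good signal there means that dark clock cells are no reason to repeat the cross.
5. Schedule k/(2rf) brains for k positives, using your measured positives per hemisphere, r, and countable fraction, f. Rarity dominates the workload: six cells at r = 0.2 and f = 0.75 take about twenty brains.
6. If nothing is labeled in n brains, record 1 − 0.05^(1/n) as the 95% upper limit on the fraction of brains with labeling. Include animal, hemisphere, identified-cell and positive-cell totals, because a small sample cannot establish absence.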